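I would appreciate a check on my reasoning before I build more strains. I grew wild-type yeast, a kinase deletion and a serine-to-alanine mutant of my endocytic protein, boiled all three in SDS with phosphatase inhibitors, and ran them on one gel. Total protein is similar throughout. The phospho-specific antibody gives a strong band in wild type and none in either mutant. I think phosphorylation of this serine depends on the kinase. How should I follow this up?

Your reading is sound, and the next step is complementation. Boiling in SDS becomes a suspect when the protein is visible but no cell extract yields a phospho band, because some signals are lost in that preparation. One would then try unheated glass-bead lysis alongside it. Your wild-type cells went through the same boiling and gave a strong band, so this signal survives and you can keep your protocol. The blank alanine mutant also supports the antibody's specificity.

Transform the deletion strain with an empty vector, the normal kinase gene, or a catalytically inactive version. Grow independent transformants alongside wild type carrying the empty vector, harvest at matching densities, and prepare them exactly as before. Check that both kinase versions are expressed, then compare the phospho signal after normalizing to total endocytic protein.

Rescue by the active kinase alone would show that the modification requires its catalytic activity. It could still act through another enzyme, so test the purified kinase on your protein if you want to argue that it phosphorylates the site directly.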